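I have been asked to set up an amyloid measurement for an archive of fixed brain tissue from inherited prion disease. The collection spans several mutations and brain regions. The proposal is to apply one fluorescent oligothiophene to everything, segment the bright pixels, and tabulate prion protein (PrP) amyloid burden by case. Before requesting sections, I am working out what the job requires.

A fluorescence image records where a dye binds, and genuine amyloid does not bind every amyloid dye. pFTAA and HS-84 label A117V neocortical plaques, yet in F198S cerebellum they can leave thioflavin-positive PrP cores unlit and stain a surrounding zone, probably Aβ. That can happen where tau and freestanding Aβ plaques are absent. Segmenting bright pixels might lose virtually all the core area, with totals too high or too low depending on Aβ. My priority is therefore to establish what the dye labels in each mutation and region.

First, I will request adjacent sections for thioflavin S, the proposed dye, PrP and Aβ. The PrP antibody must recognise the mid-region, since terminal antibodies miss cores. The dye sections get no formic acid.

Second, I will run known dye-positive tissue alongside, so I can tell an unlabelled core from a failed stain.

Third, I will locate cores without consulting the proposed dye, and only then grade its signal in cores and rims separately. Everyone needs an Aβ stain, because a negative core can have a positive rim.

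Fourth, I will approve the dye only where it recovers the cores positive for both thioflavin and PrP. For F198S, my default is thioflavin S. If I see glowing rings with empty centres, I will double label for Aβ, and I will not classify those centres as nonamyloid on that appearance.

Fifth, I will compute load as 100 × confirmed core area / sampled tissue area. Thioflavin also binds Aβ, so I must compare masks with both immunostains and cut out Aβ rims. Total PrP-immunopositive area gets its own column, as it includes diffuse, nonamyloid deposits.

The evidence for this dye difference is qualitative and slim, and differing filament folds are only a possible explanation. My own pilot must decide for each variant, region and preparation.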